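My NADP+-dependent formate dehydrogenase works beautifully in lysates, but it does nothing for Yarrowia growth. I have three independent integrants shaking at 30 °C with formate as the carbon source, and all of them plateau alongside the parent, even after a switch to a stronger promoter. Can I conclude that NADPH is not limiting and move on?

Grow the integrants and three parental clones with 10 mg/L butylated hydroxytoluene and with solvent alone before deciding. Formate hinders respiration, and your enzyme may add enough reactive oxygen species to offset what it contributes, which lysates cannot show. Using final biomass, compute I = (protected integrant / protected parent) / (unprotected integrant / unprotected parent). Keep the construct if I's confidence interval, calculated on logs, lies above one and protected integrants outgrow protected parents. Experience elsewhere is mixed, so stain for reactive oxygen species yourself. If they stay high, a negative result settles nothing.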